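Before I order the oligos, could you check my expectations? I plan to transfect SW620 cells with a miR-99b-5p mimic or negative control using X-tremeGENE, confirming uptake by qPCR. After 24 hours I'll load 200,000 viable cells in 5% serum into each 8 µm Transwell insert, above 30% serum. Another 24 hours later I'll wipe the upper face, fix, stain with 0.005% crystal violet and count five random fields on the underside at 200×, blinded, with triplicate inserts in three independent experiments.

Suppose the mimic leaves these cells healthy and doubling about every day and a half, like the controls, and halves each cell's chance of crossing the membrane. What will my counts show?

I first ask whether the underside count could reflect cell number as well as movement. With a doubling time of about 36 hours, cells multiply roughly 1.6-fold during the 24-hour assay, and some will divide after crossing. To create a twofold difference by itself, though, the mimic would need to cause substantial death, since even complete arrest would only lower numbers to about 63% of control. Here both groups are healthy, divide at the same rate and start with the same number of viable cells. Growth therefore raises both counts by the same factor and cancels in the ratio.

Next I wonder whether the assay could saturate. If most control cells crossed early, or the underside became confluent, the slower cells could catch up and shrink the difference. SW620 cells are generally modest migrators, however, so I'd expect only a small share of the 200,000 to cross in a day. That keeps the count approximately proportional to the chance of crossing. Sparse fields are more plausible than crowded ones, and they would add scatter without systematically shifting the ratio.

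I'd expect your mimic inserts to show about half as many cells per field as the negative controls. If controls averaged 80 cells per field, for example, the mimic should give around 40. Under the conditions you describe, that reduction would correctly reflect reduced migration, and the plan is suitable as it stands.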